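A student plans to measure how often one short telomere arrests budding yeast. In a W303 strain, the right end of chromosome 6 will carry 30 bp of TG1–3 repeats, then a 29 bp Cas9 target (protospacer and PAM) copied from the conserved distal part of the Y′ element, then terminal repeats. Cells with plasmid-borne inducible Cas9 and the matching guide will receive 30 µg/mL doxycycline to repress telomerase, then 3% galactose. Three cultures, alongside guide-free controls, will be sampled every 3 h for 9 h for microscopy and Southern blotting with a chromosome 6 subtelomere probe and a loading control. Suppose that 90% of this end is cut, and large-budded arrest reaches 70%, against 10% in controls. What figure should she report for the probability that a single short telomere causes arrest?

The target comes from the conserved part of Y′, an element present at roughly half or more of yeast's 32 chromosome ends. Cas9 will therefore cut many native ends as well as the engineered one. Because those cuts lie inside Y′, they remove the terminal repeats and leave ends that behave like double-strand breaks. Even one persistent break can cause large-budded checkpoint arrest, so these cuts could account for the entire response.

Her controls would not reveal this. Guide-free cells have no cuts at all, and the chromosome 6 probe reports only on the intended end.

She should therefore report no probability for a single short telomere. Dividing the 60-point excess by 90% cutting gives about 67%, but attributes to one end the effect of many. The data show only that Cas9 with this guide raises arrest from 10% to 70%.

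She should rebuild the end with a target absent from the rest of the genome, and confirm that the new guide causes no extra arrest in a strain lacking that target.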